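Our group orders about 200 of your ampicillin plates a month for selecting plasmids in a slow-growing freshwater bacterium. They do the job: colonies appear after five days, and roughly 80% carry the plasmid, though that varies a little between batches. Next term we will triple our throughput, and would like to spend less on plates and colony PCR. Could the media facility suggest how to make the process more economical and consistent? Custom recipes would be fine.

We'd suggest trying carbenicillin in place of ampicillin. Your plasmid-free colonies most likely arise because ampicillin decays over five days and is broken down around resistant colonies. Carbenicillin uses the same resistance gene but is more stable. It costs more per gram, so the savings would come from less screening and fewer repeats.

Start with about 20 plates, comparing carbenicillin at half, equal to and twice your current concentration against your usual recipe. Include plasmid-free cells, and choose the lowest dose that keeps them blank for a week without reducing transformant yield. Related drugs can need quite different doses, and the usable window may be narrow, so if none works, extend the range and try smaller steps around where plasmid-free cells stop growing. Then check 30 to 50 colonies by PCR. If you also switch your broth cultures, check that dose separately.

For further savings and consistency:

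- Screen less. Even at 80%, two colonies give a 96% chance of at least one positive. Above 95%, test one and keep a spare, picking well-isolated colonies.
- Use fewer plates. Spot dilutions, restreak in sectors, or use 60 mm dishes when you only need a few clones. Keep the agar depth so they don't dry out.
- Reduce PCRs to 10 µl.
- Order fortnightly and store plates bagged at 4°C, since plate age may explain the batch variation.

If carbenicillin is no cleaner, a kanamycin marker is worth the recloning at your scale, provided your strain is sensitive. Send us your medium, dose and incubation temperature to set up the trial.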